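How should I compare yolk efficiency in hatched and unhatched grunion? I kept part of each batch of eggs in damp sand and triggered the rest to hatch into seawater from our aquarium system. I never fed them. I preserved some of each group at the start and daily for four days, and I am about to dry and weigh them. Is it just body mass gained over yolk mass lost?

Look inside the guts of both groups before anything goes in the oven. Aquarium water carries small organisms and detritus that hatchlings can reach and embryos cannot. Larvae that nobody feeds can have loaded guts and produce feces within a couple of days.

Photograph each fish from below under a dissecting scope, and open any you cannot see through. Give separate scores for remaining yolk, swallowed matter and feces, using the embryos from the sand as your reference. Then apply your formula to each batch and treatment, using dry masses without gut contents, but only for days before swallowed matter turns up.

Later values risk flattering the hatchlings, since undigested particles add weight and digested ones build tissue. Removing the gut contents fixes only the first problem. If a size advantage begins on those later days, list both yolk use and incidental feeding as candidates.

This precaution rests on limited observations of frog larvae, so let your own fish show whether it applies. If they eat early, repeat with rinsed larvae, filtered seawater and frequent container changes, and inspect them again.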